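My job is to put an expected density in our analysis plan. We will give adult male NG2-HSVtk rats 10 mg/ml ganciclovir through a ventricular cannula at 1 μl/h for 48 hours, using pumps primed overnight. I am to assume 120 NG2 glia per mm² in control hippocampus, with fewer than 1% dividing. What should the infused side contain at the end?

A slow pump start would be the obvious worry in so short an experiment, but priming deals with that.

I'm less comfortable treating the division rate as a constant. In a population that repairs its own gaps, removing dividing cells calls others into division, and a lethal agent that stays present can catch each new round.

Here the gaps are left by dead NG2 glia, and their replacements probably walk straight into the ganciclovir. Even a seemingly bold guess of 70% loss, leaving 36 per mm², could be about fifty times too high.

The dose is 10 × 1 × 24, or 240 μg daily. On that schedule the surviving fraction is around 0.16 at one day and 0.006 at two. I'll enter about 20 per mm² for day one and fewer than one for the endpoint. Not every lab gets such depletion, so I'll verify it in our first animals by counting cells positive for both NG2 and Olig2 beside vehicle controls.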